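How can a working construct yield nothing? I've been reading about leaves made to produce the bioplastic PHB in their cytosol. Fluorescent reporters peak three to five days after the genes are delivered, but polymer is then undetectable, probably because it builds up slowly. A second delivery and a day-thirteen harvest give measurable amounts.

The general point is that a quick sign of activity doesn't date a slowly accumulating outcome.

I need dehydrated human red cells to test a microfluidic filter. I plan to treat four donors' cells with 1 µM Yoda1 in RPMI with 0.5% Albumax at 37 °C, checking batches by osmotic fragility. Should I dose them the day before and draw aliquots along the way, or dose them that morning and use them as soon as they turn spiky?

The second option times a cumulative change by a fast signal, which invites collecting before anything has accumulated. Spikiness is my reporter, and water loss my polymer. I'd load cells with essentially normal water content and decide that the filter can't sense dehydration. The match stops at timing, so it gives me no reason to dose twice.

I'll start the day before. In this medium, shape changes within minutes, but fragility overlaps vehicle for roughly 3 hours, and dehydration becomes detectable at about 6, probably because calcium is low. Saline with 2 mM calcium gives a shift within 30 minutes at the same dose, so that will be my positive control. I'll check aliquots against matched vehicle at 0.5, 3, 6 and 24 hours, and use batches once their curves have shifted.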